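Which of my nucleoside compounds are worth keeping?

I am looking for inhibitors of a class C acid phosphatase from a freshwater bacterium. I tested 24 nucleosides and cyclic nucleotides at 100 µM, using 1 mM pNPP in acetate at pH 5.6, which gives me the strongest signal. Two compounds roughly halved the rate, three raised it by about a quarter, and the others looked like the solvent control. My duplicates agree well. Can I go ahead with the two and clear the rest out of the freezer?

Best answer: Keep all 24 until you have also run them at pH 8. The pH with the strongest signal can hide inhibition, and something that speeds up an acid phosphatase in acid can slow it in mild alkali. Your three stimulators are probably interacting with the enzyme.

Run acetate at pH 5.6 alongside Tris at pH 8, with matching salt, magnesium and detergent. Expect a slower reaction in Tris, and add time or enzyme until you have a measurable, linear rate. Stop 60 µL samples in 100 µL of 3 M NaOH so that the colours are comparable, and read at 405 nm. After subtracting enzyme-free blanks, divide each rate by the solvent control from its own buffer.

Anything that repeatedly inhibits beyond control scatter at either pH stays, so don't average the two. Confirm hits by varying substrate and inhibitor, and repeat in another buffer. Give the stimulators a dose series at both pH values, and check them against tag-free protein.

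The reversal has little evidence behind it, so your compounds may behave differently. One more plate will tell you.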